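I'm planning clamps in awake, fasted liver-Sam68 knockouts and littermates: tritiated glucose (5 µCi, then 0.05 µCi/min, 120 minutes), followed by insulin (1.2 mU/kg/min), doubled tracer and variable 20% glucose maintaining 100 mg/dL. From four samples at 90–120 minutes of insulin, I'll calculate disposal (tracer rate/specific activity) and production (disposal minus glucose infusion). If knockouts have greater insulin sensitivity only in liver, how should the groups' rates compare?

One error that might not cancel is tracer dilution. Knockouts should need more unlabelled glucose, and if specific activity were still falling during sampling, you would underestimate their disposal and production more than the controls'. However, a mouse's glucose pool turns over in roughly 10–20 minutes, and doubling the tracer cushions the dilution. By 90–120 minutes the error should be small, provided the glucose infusion has settled. Your four samples will show whether specific activity is flat.

Equal insulin infusions also need not give equal concentrations, since the liver clears insulin. Nothing here suggests a substantial clearance difference, and clamp plasma insulin would confirm that. Complete suppression of production in both groups could hide the effect, but 1.2 mU/kg/min is a low dose for mice and should leave controls with measurable production.

I would expect knockouts to show lower clamp glucose production, greater percentage suppression from their own basal rate, and a higher glucose infusion rate, with similar disposal. The extra infusion should approximately equal the reduction in production. For illustration, if both groups dispose of 20 mg/kg/min, production of 10 in controls and 5 in knockouts would require infusions of 10 and 15, respectively.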